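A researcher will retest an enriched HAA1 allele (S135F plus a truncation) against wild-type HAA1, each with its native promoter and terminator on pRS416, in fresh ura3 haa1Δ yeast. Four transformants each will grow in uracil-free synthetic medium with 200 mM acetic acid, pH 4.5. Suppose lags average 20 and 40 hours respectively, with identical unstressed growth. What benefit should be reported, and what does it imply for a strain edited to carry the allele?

My first question is what a plasmid complementation test relies on. It assumes that the vector supplies something near normal gene dosage and that the marker does not affect the trait differently between strains. Fresh transformants already take care of chromosomal mutations picked up during enrichment.

Dosage deserves a look because Haa1 is a transcription factor, and more of it can improve acetic acid tolerance. pRS416 is centromeric, usually present at one to a few copies, with variation between cells. Under severe acid stress a minority of cells can found the growing population, so those with extra copies might count disproportionately. But both alleles have the same backbone, promoter and terminator. To manufacture a 20-hour difference, the mutant plasmid would need a consistently higher copy number, and I see no reason for these coding changes to cause that. Dosage could more plausibly stretch or shrink a real difference.

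Then I consider the auxotrophy. Weak acids can impair nutrient uptake, which makes auxotrophs misleading when they depend on a supplement. Here both strains carry URA3 and make their own uracil, so that weakness is absent. Cells that lose the plasmid stop growing in both arms, and the identical unstressed growth argues against a substantial difference in burden or stability.

I would therefore report that the allele shortens the lag by 20 hours, or 50%, relative to wild-type HAA1 in 200 mM acetic acid at pH 4.5, with no detected growth cost without stress. That is a benefit in the time to resume growth, and it does not establish a faster growth rate or a higher tolerated concentration. It also belongs to the whole allele, since S135F and the truncation have not been separated. I would expect a strain edited to carry both changes to have a shorter lag than its parent too, although the exact saving must be measured at single copy in that background.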